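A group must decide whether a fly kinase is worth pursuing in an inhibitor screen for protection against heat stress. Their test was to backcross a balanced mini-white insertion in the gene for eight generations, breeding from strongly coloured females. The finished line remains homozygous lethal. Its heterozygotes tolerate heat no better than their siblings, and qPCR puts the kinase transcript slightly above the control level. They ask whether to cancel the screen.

The natural response is to infer compensation and cancel, but that assumes the allele survived the crosses.

Suppose the original chromosome carried the intended pale insertion A and a dark insertion B, with recombination fraction r. A carrier mother transmits both with probability (1 − r)/2, and each alone with probability r/2. If B alone looks like A plus B, a fraction 1 − r of her dark offspring retain A. After n such generations:

P(A retained) = (1 − r)^n.

For an illustrative r = 0.2 and seven generations without the balancer, that is about one in five. If B is also lethal, homozygotes die regardless. Raised mRNA offers no reassurance, since a wrong line can gain roughly a third where true heterozygotes lose a quarter.

Only A supplies the transposon–kinase junction, so test that by PCR. If it is absent, restart, breed every shade separately and genotype the founders. Continue positive lines to a single shade, confirm them, and repeat the heat test before deciding. This behaviour is documented in just one stock, so the PCR must settle whether it applies.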